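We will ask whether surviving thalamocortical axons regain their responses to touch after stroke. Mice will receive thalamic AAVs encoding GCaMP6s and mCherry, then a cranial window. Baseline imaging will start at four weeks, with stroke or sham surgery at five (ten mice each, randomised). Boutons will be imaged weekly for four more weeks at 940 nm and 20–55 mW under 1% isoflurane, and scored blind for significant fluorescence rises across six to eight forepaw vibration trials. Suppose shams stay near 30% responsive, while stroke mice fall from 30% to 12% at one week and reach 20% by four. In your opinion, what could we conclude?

Because your score depends on a signal crossing a threshold, I would first consider drift from viral expression, bleaching or window clouding. It would have to remove more than half of the detectable responses and then partly reverse. Your shams share the expression time, window age and imaging schedule, yet stay near 30%, so general drift is a poor explanation. Their stability also argues against repeated isoflurane exposure producing the pattern.

Shams do not control for swelling or scattering caused by the stroke itself, which could obscure small responses at one week. However, you are scoring boutons that remain visible, and mCherry gives you an activity-independent check on image quality. Optics could affect the size of the dip, but would need a marked, reversible loss of signal relative to noise to explain it all. That should be apparent in the red signal and baseline noise in your existing images.

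The denominator also matters, since losing silent boutons raises the responsive percentage without any bouton recovering. Going from 12% to 20% that way would require losing 40% of all boutons present at one week, with every loss coming from the silent ones. Such large, selective loss after the acute injury is unlikely, and following the same axons in mCherry would reveal it.

I would conclude that stroke sharply reduces touch responsiveness in surviving thalamocortical axons, followed by partial recovery. By four weeks they have regained 8 of the 18 percentage points lost, a little under half, and remain at about two-thirds of the sham level. This describes the bouton population under light isoflurane. To say that particular boutons lost and regained their responses, you would need to match them across sessions, since new boutons may contribute.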